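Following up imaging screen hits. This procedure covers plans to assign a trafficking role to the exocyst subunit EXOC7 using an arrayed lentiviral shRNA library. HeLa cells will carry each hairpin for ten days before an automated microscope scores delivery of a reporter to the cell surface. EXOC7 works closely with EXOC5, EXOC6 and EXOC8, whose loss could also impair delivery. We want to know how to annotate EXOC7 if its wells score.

A well labeled with one gene can contain cells depleted of several. In Drosophila larval motor neurons, a hairpin against Rbp lowers cac and Rim transcripts, leaves about half the normal unc-13 mRNA, and leaves only a third or so of Unc-13A at active zones. That approaches the effect of targeting unc-13 itself. The exocyst need not respond this way, but checking EXOC7 alone would never tell you.

1. Repeat the knockdown beside a non-targeting hairpin, matching backbone, viral dose, selection and duration, so that handling does not distort the comparison.
2. Include an EXOC8 hairpin. It shows how any indirect loss compares with deliberate depletion.
3. Plan enough independent transductions to detect a 30–50% fall. Extra images of one well do not supply biological replication.
4. On day ten, measure EXOC7, its three partners and an unrelated gene by efficiency-corrected qPCR against two validated references. The unrelated gene helps expose a general decline in expression.
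5. Immunostain parallel wells for the partners and sum the signal per cell, since transcripts cannot vouch for protein.
6. Calculate knockdown-to-control ratios with confidence intervals. Mark a partner as retained only when the lower bound exceeds your preset threshold for meaningful loss, because a wide interval can conceal substantial depletion.
7. Where a partner is reduced, try re-expressing it at its normal level, which may show how much of the defect it accounts for. Another EXOC7 reagent that spares it can also be informative. Repeat the panel for that reagent, as it could deplete a different subunit.

Annotate EXOC7 as the likely source of the delivery defect if all three partners are retained. If any is reduced, enter the hit as a combined perturbation and withhold the single-gene annotation.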